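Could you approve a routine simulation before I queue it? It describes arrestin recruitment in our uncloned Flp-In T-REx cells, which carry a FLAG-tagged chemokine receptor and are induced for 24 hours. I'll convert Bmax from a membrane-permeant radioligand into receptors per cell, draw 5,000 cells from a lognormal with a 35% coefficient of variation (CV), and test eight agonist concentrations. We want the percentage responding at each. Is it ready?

Your distribution has a measured centre and an assumed width. Whenever individuals are combined for an assay, information about their differences is lost, so a model can match that assay perfectly while describing the wrong population.

Your lognormal gives essentially every cell a substantial receptor supply. If half actually had none, the rest would carry double your mean, and the overall CV would be about 110% even with your 35% among expressers. You would overstate how many cells can respond and understate their receptor numbers.

So it needs another step. Flp-In integration and resistance don't establish clone-like expression. Certain receptors give tight pools, while others give anything from undetectable to very high levels. We don't know why, or how often.

Keep your present run, and add stress tests at the same mean with 0%, 25% and 50% negatives and expresser CVs up to 1.5. Try a small nonzero count for the negatives too, since undetectable receptor may still signal. If your conclusions move, measure FLAG by flow cytometry against parental cells. Permeabilise them, because your radioligand reaches internal receptor, and replace the lognormal with the background-corrected intensities scaled to your mean.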